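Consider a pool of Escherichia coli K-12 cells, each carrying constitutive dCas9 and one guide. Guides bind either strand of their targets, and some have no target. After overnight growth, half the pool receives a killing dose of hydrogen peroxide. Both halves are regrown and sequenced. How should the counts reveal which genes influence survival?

A guide's stressed count scales with its pretreatment abundance times survival. Strong ribosomal repression drives abundance toward zero, leaving survival unmeasurable. Template-strand binding represses mildly, preserving abundance, yet ribosomal genes are dosage-sensitive enough that translation still slows, which can raise survival.

Therefore, treat template-strand guides as separate, weak alleles wherever essential genes lose their strong guides. Compute log2(stressed frequency/untreated frequency), subtract the non-targeting mean, and plot by functional class. Ribosomal guides should move upward together. For peroxide this remains a prediction, and slow growth can mimic enrichment, so confirm with absolute colony counts.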